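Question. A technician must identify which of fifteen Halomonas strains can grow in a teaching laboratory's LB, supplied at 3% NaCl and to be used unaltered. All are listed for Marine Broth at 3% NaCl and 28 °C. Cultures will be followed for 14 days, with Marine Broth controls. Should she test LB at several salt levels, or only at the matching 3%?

Model answer. Slow starters are unlikely to be missed, given the 14 days allowed. The transfer of a concentration between media is more interesting, because requirements can change with the background. Halomonas often needs more NaCl in LB, so a matched test misleads anyone who takes failure to mean a missing nutrient or an inability to use LB at all.

The technician is drawing neither conclusion. Her recipe is fixed, and a strain that would grow at 8% but fails at 3% is still unusable in it. Extra salt levels cannot change her list. She should test replicates at 3% only, confirm growth by subculture, and report which strains grow in LB at 3% NaCl.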